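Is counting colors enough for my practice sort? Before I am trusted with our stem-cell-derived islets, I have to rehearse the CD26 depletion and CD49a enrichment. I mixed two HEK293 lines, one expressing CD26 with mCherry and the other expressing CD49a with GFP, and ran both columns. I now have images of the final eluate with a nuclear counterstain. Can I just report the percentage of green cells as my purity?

Best answer: Yes, divide the green cells by all nuclei, scoring several hundred. Extra staining matters when the starting material is islets, because δ cells can come off the CD49a column with the β cells and go unrecognized without a somatostatin antibody. Not every lab finds that, so test it with an insulin and somatostatin co-stain when you reach real preparations. Your tube holds only two labeled HEK293 lines, so it has no δ cells to carry over. The colors already tell you how well you separated them.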